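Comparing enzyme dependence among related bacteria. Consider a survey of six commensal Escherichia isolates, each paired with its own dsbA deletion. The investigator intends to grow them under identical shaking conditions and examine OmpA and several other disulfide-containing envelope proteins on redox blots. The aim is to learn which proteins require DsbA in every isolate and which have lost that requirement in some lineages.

The shaking is what matters here. In E. coli, air seems to oxidize certain substrates directly. They remain substantially oxidized without DsbA unless oxygen is limited, so a conserved requirement can look lost despite identical aeration. Other isolates need not share this behavior, so test each.

Grow duplicate parent and mutant cultures in flasks and in completely full 15 mL screw-cap tubes. Collect into ice-cold trichloroacetic acid, 10% (w/v) final, alkylate uniformly, and compare strains within each condition. Where tubes increase the contrast and the parent remains oxidized, score conservation from the tubes.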